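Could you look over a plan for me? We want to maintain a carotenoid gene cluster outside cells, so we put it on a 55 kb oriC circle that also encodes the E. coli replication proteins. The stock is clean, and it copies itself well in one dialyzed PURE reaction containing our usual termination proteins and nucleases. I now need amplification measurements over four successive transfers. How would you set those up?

Try bulk transfers with 8% (w/v) dextran 200,000 in both reaction and dialysis buffer every time. Simply repeating your current reaction invites smaller, faster circles. They probably arise through breakage and religation, so limiting their formation can be enough without droplets, even with shared proteins.

Dilute each product by its full-length supercoiled output divided by input. Keep a dextran-free series alongside for all four transfers, because differences may emerge late. Look for steady yields without accumulating smaller bands, and sequence the endpoint. Protection is established only for short series, and your construct needs its own check.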